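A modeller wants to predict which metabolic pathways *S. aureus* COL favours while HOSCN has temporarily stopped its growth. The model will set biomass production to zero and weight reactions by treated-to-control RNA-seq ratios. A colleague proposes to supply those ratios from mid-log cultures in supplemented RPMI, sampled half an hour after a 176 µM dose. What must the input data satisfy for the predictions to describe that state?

A hasty prediction would impose zero growth on expression data from growing cells.

To see why, idealize treatment as a complete pause of length L, followed by growth at the control rate µ. Assuming no killing, density is N(t) = N₀ exp[µ × max(0, t − L)]. RNA collected at time T represents arrested cells only when L > T. Because controls follow N₀ exp(µt), L is the extra time that treated cultures take to reach the same density during exponential regrowth.

In supplemented RPMI, L is near zero even at 250 µM, so T = 30 minutes fails the condition, whether or not transcripts change. In LB, L is about 60 minutes at 135 µM and 120 at 250 µM, so 176 µM satisfies it.

Accordingly, divide three independent LB cultures at an OD540 of 0.5 between 176 µM fresh HOSCN and buffer. Estimate L from four hours of readings, verify *merA* induction, and check the no-killing assumption with viable counts before dosing and at harvest. Build the model for LB, using the 30-minute ratios from those cultures.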